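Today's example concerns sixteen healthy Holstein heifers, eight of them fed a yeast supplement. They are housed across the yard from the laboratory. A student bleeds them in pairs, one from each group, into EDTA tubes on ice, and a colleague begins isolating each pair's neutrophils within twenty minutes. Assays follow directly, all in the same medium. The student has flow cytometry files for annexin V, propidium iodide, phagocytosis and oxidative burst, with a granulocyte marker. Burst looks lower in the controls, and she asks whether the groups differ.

With cattle neutrophils, we first ask how long the blood stood before isolation. Trouble comes when someone collects in the morning and trusts the refrigerator until evening. The cells enter apoptosis despite the cold, whether the tube holds EDTA or acid citrate dextrose. About a fifth are nonviable by six hours, and burst weakens. That is why we work to a three-hour limit, although the evidence does not establish a sharp boundary.

Here, isolation began within twenty minutes, and the two groups were handled side by side. Prolonged storage cannot explain the lower burst. She needs no courier, no new schedule and no correction for delay, so we can proceed with the ordinary analysis.

First, remove debris by scatter, keeping the gate generous, and select neutrophils with the granulocyte marker.

Second, calculate viability as usual. Divide the number of neutrophils negative for both annexin V and propidium iodide by the total number of neutrophils, and apply the laboratory's usual acceptance threshold to each preparation.

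Third, reduce each assay to one value per heifer. For phagocytosis, use the percentage of neutrophils that took up particles. For burst, use the stimulated fluorescence relative to that animal's unstimulated control. Remember that she has eight animals per group, however many thousands of cells she acquired.

Fourth, plot the individual values. Since the heifers were processed in pairs, subtract the control value from the supplemented value within each pair. The 95% confidence interval is the mean of those eight differences plus or minus 2.36 times their standard error, provided the differences are roughly normal.

Finally, report the estimate, the interval and the medium's glucose concentration. If the interval excludes zero, she has evidence that burst differs between the groups under those assay conditions, and she can take that result at face value.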